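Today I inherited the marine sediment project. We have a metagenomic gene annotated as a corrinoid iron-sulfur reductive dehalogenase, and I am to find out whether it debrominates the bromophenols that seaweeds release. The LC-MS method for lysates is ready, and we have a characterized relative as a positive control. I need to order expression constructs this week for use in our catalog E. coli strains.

My habit would be pET in BL21(DE3), but that can produce so little working enzyme that a blank chromatogram would tell me nothing. I need the cofactors inserted.

I will order trc constructs and express them in DH5α, where activity can be several times higher. I also want btuCEDFB on pRSFDuet for B12 import. A T7 vector looks pointless in that host, yet omitting it could cost about half my activity. Perhaps leaky transcription from so many copies suffices.

Neither choice is widely tested, so my positive control goes first, with the same plasmids in both strains, and helper against empty vector. I will score product per cell mass using titanium(III) citrate and methyl viologen.

My aerobic rich-medium cultures get 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0 I will chill them, flush with nitrogen, and add iron, cysteine and 1 mM IPTG for a night at 15 °C. Everything afterward stays oxygen-free. The unknown may still load poorly, so I will purify it and measure cobalt per enzyme.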